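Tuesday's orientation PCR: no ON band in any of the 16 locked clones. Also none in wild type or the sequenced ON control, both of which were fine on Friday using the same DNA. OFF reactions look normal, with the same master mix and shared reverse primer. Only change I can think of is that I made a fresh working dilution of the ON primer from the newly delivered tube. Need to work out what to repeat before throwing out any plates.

My best bet is the new ON primer or my dilution of it. The sequenced ON control failed too, so this run says nothing against the clones, and the normal OFF reactions largely clear the master mix and reverse primer. I'll keep all the plates at 4 °C.

The likeliest fault is concentration, from a dilution slip or a pellet that never dissolved, and remaking the dilution would fix that. Next is a wrong tube or wrong sequence, so I'll compare the label and delivery sheet with the old order, especially for an accidental reverse complement. A bad synthesis is less likely and would mean reordering.

First I'll spin and vortex the new stock, check the resuspension volume (10 µL per nmol gives 100 µM), and make a fresh 10 µM dilution in clean water. A NanoDrop reading on the ssDNA setting should give roughly 65 ng/µL for a 20-mer at 10 µM. If Tuesday's dilution reads near zero, that explains it.

Then I'll run only the ON control DNA with Tuesday's dilution, the remade dilution and the old primer if any remains, each at 0.5 µM with a water control. I'll use Friday's program and include one OFF reaction on wild type. If the old tube looks empty, rinsing it with 10 µL of water may recover enough.

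If the remade dilution works, I can discard Tuesday's and carry on. If only the old primer works, I'll reorder from the original sequence. If all three work, Tuesday was a setup error, probably primer left out of the ON mix. If none works but OFF does, I'll try another aliquot of control DNA and a 50 to 65 °C annealing gradient.

Once the control band is back, I'll repeat the ON reactions on all 16 clones with both controls. Meanwhile, clones with no OFF band are my best ON candidates, though a failed template would look the same, so I'll freeze those now.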